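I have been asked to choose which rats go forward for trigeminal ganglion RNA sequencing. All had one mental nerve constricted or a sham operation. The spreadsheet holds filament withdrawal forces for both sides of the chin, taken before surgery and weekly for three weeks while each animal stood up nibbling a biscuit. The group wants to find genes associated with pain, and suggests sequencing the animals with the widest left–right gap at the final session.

The gene list will only be as good as my labels, and a gap doesn't tell me which side moved. Following constriction, the intact side can climb to about twice its starting threshold while the operated side stays put. I could end up sequencing "painful" rats that never became more sensitive.

First I need the filament log. Rats trained to rear and eat steadily from the hand expose the chin nicely, but they tend to respond at about 16–32 g. The series should reach 40 g, with nonresponses flagged. If it ended at 15 g, I can't rank the animals sitting at that ceiling.

Next I'll calculate log10(final threshold / mean baseline) for each side separately. I'll label a rat hypersensitive only if its operated side fell beyond the variation in shams. I'll also confirm that fasting and rewards never changed.

The upward drift rests on limited evidence, but these plots will show whether we have it. If no operated side fell, I'll propose sequencing injured versus sham, without pain labels.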